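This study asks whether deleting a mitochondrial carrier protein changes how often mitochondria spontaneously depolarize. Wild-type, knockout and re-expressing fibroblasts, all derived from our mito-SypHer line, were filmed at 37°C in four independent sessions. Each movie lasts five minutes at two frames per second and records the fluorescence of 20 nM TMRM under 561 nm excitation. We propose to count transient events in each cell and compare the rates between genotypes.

Event counts can mislead when pH flashes stand in for depolarizations, because a knockout may lose the pH response while its voltage drops continue. Here the recorded signal is TMRM, which reports the drops themselves. No pH response lies between the event and its detection, so we will count and compare as proposed.

1. We will confirm that cells of each genotype look healthy and have polarized mitochondria with enough dye signal to reveal a drop. Exclusion rules will be fixed before genotypes are disclosed.

2. We will derive a detection threshold from baseline noise and apply the same rule throughout. An event will be an abrupt loss of fluorescence that subsequently recovers. Connected regions that dim in synchrony will contribute one event.

3. We will review candidates in the movies and reject those explained by movement or loss of focus, since either can imitate a depolarization.

4. We will divide each cell's event count by its minutes of observation. Cells without events will remain in the analysis with a rate of zero. Our target is roughly 60–200 events per genotype across the sessions, and we will report any shortfall.

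5. We will average the cell rates for each genotype within each session and estimate the difference between knockout and wild type, with a confidence interval, using sessions as the replicates.

6. We will assess whether re-expression moves the rate back toward wild type, allowing for partial rescue.

A difference will be interpreted as a change in how often depolarizations begin, without assigning a molecular cause or making a claim about matrix pH. Results on these events vary among laboratories, and no threshold is universally accepted. The analyst should therefore check detections by eye in wild-type movies and confirm that the conclusion survives modest changes to the cutoff.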